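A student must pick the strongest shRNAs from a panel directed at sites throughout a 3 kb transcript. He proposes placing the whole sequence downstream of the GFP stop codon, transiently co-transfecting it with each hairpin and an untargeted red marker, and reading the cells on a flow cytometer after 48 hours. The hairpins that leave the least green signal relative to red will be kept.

**1. Why might his ranking mislead him, although every hairpin faces the same construct?**

An insert this long can hide part of a hairpin's activity, and the handicap is uneven, since sites farther from GFP tend to leave more fluorescence. A good distant hairpin may lose to a poorer nearby one.

**2. What should he build and measure instead?**

He should make several reporters, each holding about 400–650 bp of sense target just after the stop codon, and match each hairpin to the one bearing its site. Every reporter needs its own empty-vector and non-targeting wells, because baseline brightness varies. For each colour, he multiplies the percentage of positive cells by their geometric mean intensity, then divides by the matching empty-vector value. Calling these ratios g and r, percentage knockdown is 100 × (1 − g/r). He wants more than about 75%, with r close to one.

**3. Could he just adjust the long-reporter scores for distance?**

No, the trend is too scattered, and the evidence does not disentangle distance from length or folding. He must measure on short inserts, then check his choices against the cell's own transcript.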